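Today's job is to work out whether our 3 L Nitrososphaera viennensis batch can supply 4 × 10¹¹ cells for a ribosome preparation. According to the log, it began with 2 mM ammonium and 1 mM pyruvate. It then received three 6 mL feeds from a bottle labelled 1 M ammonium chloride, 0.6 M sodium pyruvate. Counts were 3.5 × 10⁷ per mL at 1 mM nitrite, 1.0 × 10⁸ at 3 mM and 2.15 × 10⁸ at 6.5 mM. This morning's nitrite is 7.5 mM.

With a repeatedly fed culture, my first question is what went in alongside the ammonium. If ammonium is added alone, the pyruvate that scavenges peroxide can be exhausted, and nitrite may then rise with no further growth. The working guideline is at least one mole of pyruvate per two of ammonium.

Here the feed bottle contained both. Each 6 mL addition to 3 L supplied 2 mM ammonium and 1.2 mM pyruvate, making the totals 8 mM and 4.6 mM. The guideline was met at every stage, so I can estimate from nitrite in the normal way.

First comes the calibration. Between 1 and 3 mM nitrite, the culture gained 6.5 × 10⁷ cells per mL. Dividing by 2 gives 3.25 × 10⁷ cells/mL per mM, an ordinary batch yield. The count at 6.5 mM sits on the same line.

Second, I bring the density up to date. Nitrite has risen by 1 mM since that count, so I add 3.25 × 10⁷ to 2.15 × 10⁸ and get roughly 2.5 × 10⁸ cells per mL. The feeds changed the volume by less than 1%, which I can ignore.

Third, I turn the request into a volume. Dividing 4 × 10¹¹ by 2.5 × 10⁸ gives 1,600 mL before losses.

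Fourth, I budget for pelleting and washing. If I keep three quarters of the cells, I need 1,600 ÷ 0.75, or a little over 2.1 L. I will round that up to 2.2 L, which the vessel easily covers.

Finally, I will do the routine microscope check for bacteria, since I do not want their ribosomes in the preparation, and then chill and spin the culture. The answer is yes, and I can harvest today with no extra supplement and no downward correction to the estimate.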